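When two measurements look at different parts of something, the difference can be mistaken for a change in the thing itself. In young minipigs, the skull remodels and the brain tilts relative to it. Months later, a surgical opening exposes different cortex, and labelled sites now under bone seem to have faded. Mapping blood vessels lets researchers find the same tissue again.

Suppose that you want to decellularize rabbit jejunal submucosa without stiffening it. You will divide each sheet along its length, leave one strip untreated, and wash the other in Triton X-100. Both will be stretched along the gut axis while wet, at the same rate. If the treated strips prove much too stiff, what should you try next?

Here too, the reference and the test come from different locations, so anatomy could be blamed on the procedure.

| Brain imaging | Scaffold testing |
|---|---|
| Cortex first exposed | Untreated side |
| Cortex exposed later | Treated side |
| Apparent loss of label | Apparent detergent damage |
| Vessel map | Map of surface texture |

Nothing moves in the sheet, however. The cut creates the mismatch, so the remedy is to cut differently.

In pigs, opposite jejunal strips can't be assumed equivalent, because smooth and wrinkled regions run side by side. Triton stiffens smooth tissue severalfold lengthwise but barely affects wrinkled tissue. Rabbits may or may not share this pattern. Before changing detergent, photograph new sheets and randomise treated and untreated pieces within each visible region, or within each side. Keep the loading direction fixed, and calculate stiffening separately for each region of each rabbit.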